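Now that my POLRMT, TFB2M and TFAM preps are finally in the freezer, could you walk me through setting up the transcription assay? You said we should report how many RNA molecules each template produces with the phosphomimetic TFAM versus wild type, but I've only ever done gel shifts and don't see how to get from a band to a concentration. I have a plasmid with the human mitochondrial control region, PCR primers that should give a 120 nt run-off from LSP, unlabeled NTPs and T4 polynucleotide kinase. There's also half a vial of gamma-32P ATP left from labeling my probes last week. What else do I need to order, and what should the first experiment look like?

Order the RNA trinucleotide AAA, matching LSP +1 to +3, with a 5′ hydroxyl. Once kinased, it puts one label on each primed transcript, making counting straightforward. It primes well despite being a homopolymer, so don't substitute AA, which slips or forms a dead-end product, or AAG (+2 to +4), which looks better anchored but primes poorly. You also need RNase-free reagents, urea gel supplies and size markers. Last week's ATP is fine.

Label some trimer, heat-inactivate the kinase and mix with cold trimer, ideally 5′-phosphorylated, to a known concentration. Purify your PCR product, checking that it includes about 50 bp upstream for TFAM binding.

First, titrate wild-type TFAM at 0, 25, 50, 100, 200 and 400 nM. Use 20 µL reactions containing 50 nM each of template, POLRMT and TFB2M, 10 µM trimer, 10 mM HEPES pH 7.5, 100 mM NaCl, 10 mM MgCl2, 1 mM DTT and 0.1 mg/mL BSA. Preincubate for 5 minutes at 32 °C, add 500 µM each NTP, and quench samples in formamide/EDTA at 5, 15 and 30 minutes.

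Phosphorimage a 20% denaturing gel, keeping free trimer on it and resolved from leftover ATP. Multiply the run-off's fraction of total RNA counts, including free trimer, by the trimer concentration. For example, 1% is 100 nM, or two primed transcripts per template.

Then compare both TFAMs in triplicate within the linear time range. If signal is weak, or you need to count unprimed transcripts too, body-label with alpha-32P UTP.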